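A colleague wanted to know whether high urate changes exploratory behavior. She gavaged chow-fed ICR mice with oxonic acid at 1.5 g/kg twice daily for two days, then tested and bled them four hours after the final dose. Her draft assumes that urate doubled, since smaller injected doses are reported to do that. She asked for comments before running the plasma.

The doubling is unsupported, because this oral regimen can leave four-hour urate near saline values, apparently through incomplete uricase inhibition. She should assay the plasma before interpreting behavior. Even adding 1.5 g/kg inosine per dose gives only about 120 µM. A precursor is not always necessary, as seven daily oral doses of 250 mg/kg potassium oxonate can raise urate in Kunming mice, with kidney injury. Because laboratories disagree, she should pilot her chosen regimen against saline at one, two, four and eight hours instead of extrapolating from injections.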